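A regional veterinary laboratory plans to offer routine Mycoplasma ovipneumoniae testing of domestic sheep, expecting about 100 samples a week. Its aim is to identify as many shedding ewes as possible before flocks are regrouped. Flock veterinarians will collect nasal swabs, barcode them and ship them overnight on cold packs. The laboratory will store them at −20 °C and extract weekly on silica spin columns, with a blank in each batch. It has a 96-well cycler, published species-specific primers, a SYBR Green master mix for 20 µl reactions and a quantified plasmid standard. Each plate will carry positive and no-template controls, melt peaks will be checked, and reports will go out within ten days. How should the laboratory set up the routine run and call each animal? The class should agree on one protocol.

The costliest mistake here is a shedding ewe reported negative and moved into a clean group, so it helps to ask how that could happen on a perfect plate. The plasmid shows that the reagents work, while the blank and no-template wells reveal contamination. None of them shows that an individual swab yielded amplifiable DNA. A shallow swab, a clogged column or inhibitors from mucus and dust would all look like an uninfected animal. With many collectors, occasional failures of this kind are likely.

Storage worries me less, because PCR does not need living organisms, and overnight chilling followed by a week frozen should preserve DNA adequately. SYBR Green can report primer dimers, but the melt check addresses that. Weak shedders are more vulnerable, since a few copies may reach one well and miss another, and an early cycle cutoff would discard real positives. Capacity is no obstacle, as three wells per ewe plus controls need roughly four plates a week.

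I would keep the planned workflow and controls with two additions: test each extract in duplicate for the mycoplasma, and run a third well for a sheep gene, with its acceptable cycle range established on good swabs. Run 40 cycles and a melt curve, using the plasmid to establish the detection limit. On a valid plate, call a ewe positive when both wells give the correct peak, however late. If only one does, repeat the test, keep her apart meanwhile, and call her positive if the peak recurs or inconclusive if it does not. Report "not detected" only when both wells are negative and the sheep gene is in range. Otherwise, retest diluted and request a new swab unless that gives a positive. Inconclusive ewes also need another swab. I am fairly confident this reduces the main avoidable risk, although mild inhibition or intermittent shedding can still hide a carrier, so one negative result cannot prove a ewe is clear.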